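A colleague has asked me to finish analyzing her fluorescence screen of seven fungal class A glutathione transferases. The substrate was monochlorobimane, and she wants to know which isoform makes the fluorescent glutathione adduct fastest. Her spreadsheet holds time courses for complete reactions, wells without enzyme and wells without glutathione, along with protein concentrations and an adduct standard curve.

Do the wells without glutathione deserve their own activity score? They would with 4-methylumbelliferyl acetate, which this class can cleave unaided, and where adding glutathione can hide a working isoform. But she used monochlorobimane, and glutathione is part of the product she wants. Leaving it out makes that product impossible, so those wells are ordinary negative controls and the usual analysis applies.

I will first check that they stay nearly flat. Then I will fit the early, linear part of each complete reaction and subtract the slope of the enzyme-free wells containing both substrates, since some adduct forms spontaneously.

Her standard curve will convert the net fluorescence slopes into product per minute. Dividing by the amount of protein gives specific activities, which I can rank with their replicate scatter. If a trace bends too early for a reliable slope, I will repeat it with less enzyme.

Any isoform that matches the blank goes down as having no detectable conjugating activity on this substrate under her conditions. I will recommend the one with the highest specific activity.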